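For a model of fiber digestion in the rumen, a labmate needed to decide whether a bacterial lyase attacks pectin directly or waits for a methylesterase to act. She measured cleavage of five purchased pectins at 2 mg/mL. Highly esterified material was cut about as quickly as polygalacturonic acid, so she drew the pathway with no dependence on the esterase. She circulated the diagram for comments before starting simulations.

The diagram assumes that methyl groups make no difference, but equal rates can conceal a preference in two ways.

At 2 mg/mL, the enzyme may be nearly saturated on both substrates. Methylation can change Km by an order of magnitude with much less effect on Vmax, so the esterase could matter greatly once pectin becomes scarce. Alternatively, her esterified material may consist of short chains whose faster cleavage offsets a methylation penalty. Across purchased pectins, length can explain more than ester content does, although this is a correlation that some lyases lack.

To find out, she should profile every product by size-exclusion chromatography and check its methylation from the molar ratio of saponified methanol to galacturonic acid. Five products cannot support a regression, so she needs a trio of similarly high molecular weight at roughly 0, 55 and 80% methylation. For each, she should collect rates from 0.01 to 2 mg/mL and fit v = Vmax·S/(Km + S), keeping only Vmax/Km if the curve stays linear. She can then judge the esterase's role at the concentrations her simulations will use.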